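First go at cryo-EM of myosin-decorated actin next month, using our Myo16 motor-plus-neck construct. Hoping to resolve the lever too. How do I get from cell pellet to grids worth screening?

Aim for a fresh rigor complex with a saturated neck, ideally from cells coexpressing calmodulin. Lyse gently in 20 mM HEPES pH 7.5, 300 mM NaCl, 5 mM MgCl2, 1 mM EGTA, 2 mM ATP, reductant and protease inhibitors. Clarify, affinity purify, then gel filter into ATP-free buffer with 100 mM KCl. Before freezing, confirm that motor and light chain pellet with actin and release with ATP.

Apply 3 µl of 1 to 2 µM phalloidin-stabilized actin to a glow-discharged holey grid for a minute. Add 3 to 5 µM apyrase-treated motor with about 5 µM calmodulin, wait 30 to 60 seconds, remove most of the drop and repeat. Decorating on the grid limits bundling. Blot for 3 to 5 seconds at high humidity and plunge.

Rehearse in negative stain, looking for arrowheads, then freeze about eight grids across motor concentrations and blot times. Bare filaments call for more motor or less salt, and bundles for less actin or shorter incubation. Keep grids with separate, decorated filaments in ice thick enough to cover the levers.

Expect the lever to blur in a helical average, so plan on signal subtraction and focused classification of single motors. Freeze a set with 1 mM MgADP and no apyrase too, as its lever may be better ordered.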